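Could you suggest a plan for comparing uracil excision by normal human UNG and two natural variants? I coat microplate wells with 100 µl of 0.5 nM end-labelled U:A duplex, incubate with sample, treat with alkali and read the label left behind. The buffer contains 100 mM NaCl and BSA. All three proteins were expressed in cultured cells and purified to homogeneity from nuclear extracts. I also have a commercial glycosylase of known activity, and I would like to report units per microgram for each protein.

You can run an ordinary dilution series in the buffer you already have.

This assay can mislead when the sample is crude nuclear extract. Other proteins probably cover the small amount of immobilized DNA, so activity looks weak and falls as more extract is added, unless competitor DNA is present. Your proteins were purified to homogeneity, which removed those other proteins. You therefore need neither competitor nor a test of substrate accessibility.

1. Measure the concentration of all three preparations by the same method, and dilute them in the same reaction buffer.

2. On each plate, run a dilution series of the commercial enzyme, from no enzyme to enough for complete cleavage.

3. Run a broad dilution series of each UNG preparation in replicate wells. Keep incubation time, temperature, alkali treatment and washing identical for samples and standards.

4. Fit the retained signal of the standards to y = A·exp(−Bx) + C. Here x is activity, C is the signal remaining after complete cleavage, A is the removable signal and B describes how steeply it falls.

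5. Convert each sample reading using x = −ln[(y − C)/A]/B. Leave out readings near the plateau, where a small error in signal becomes a large error in activity.

6. Plot activity against micrograms of protein. The slope over the proportional range gives the units per microgram you want. If a variant is proportional but too weak to measure precisely, consider running the whole comparison on U:G, which is usually processed faster.

7. Check that a lesion-free duplex stays intact and that uracil glycosylase inhibitor removes most of the activity.

If these controls behave, a lower slope means that the variant preparation has lower specific activity under your conditions. Repeat with independent preparations before attributing the difference to the variant itself, since enzymes can lose activity during purification.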